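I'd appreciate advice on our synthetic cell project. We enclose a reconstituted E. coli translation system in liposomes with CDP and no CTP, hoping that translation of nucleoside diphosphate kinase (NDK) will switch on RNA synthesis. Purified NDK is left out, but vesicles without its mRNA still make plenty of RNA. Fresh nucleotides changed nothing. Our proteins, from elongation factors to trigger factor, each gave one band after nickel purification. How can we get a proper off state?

A single band can conceal a 0.1% impurity, which in a micromolar component is enough to contribute nanomolar host NDK. That probably explains your background.

Start by rebuilding without trigger factor. Repurifying it may leave high NDK activity, and you can translate without it.

Give the other tagged proteins two affinity passes, trying high salt plus nonionic detergent as the wash. Wash your ribosomes twice in buffer with 0.33 M KCl and 1% Triton X-100, spinning at 150,000 g for two hours at 4°C. Before encapsulation, clear the detergent with three tenfold dilutions into low-salt buffer, reconcentrating on a 30 kDa filter.

Check individual stocks before and afterwards, since this guidance reflects just one lab's preparations. Incubate each at double working concentration with 2.5 mM ADP and 1.25 mM CTP for two hours at 37°C, then measure ATP against a CTP-free control.

Finally, benchmark the whole mix against a blank and NDK standards, and confirm switching by mRNA. Anticipate less protein, and keep some current mix for expression gels.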